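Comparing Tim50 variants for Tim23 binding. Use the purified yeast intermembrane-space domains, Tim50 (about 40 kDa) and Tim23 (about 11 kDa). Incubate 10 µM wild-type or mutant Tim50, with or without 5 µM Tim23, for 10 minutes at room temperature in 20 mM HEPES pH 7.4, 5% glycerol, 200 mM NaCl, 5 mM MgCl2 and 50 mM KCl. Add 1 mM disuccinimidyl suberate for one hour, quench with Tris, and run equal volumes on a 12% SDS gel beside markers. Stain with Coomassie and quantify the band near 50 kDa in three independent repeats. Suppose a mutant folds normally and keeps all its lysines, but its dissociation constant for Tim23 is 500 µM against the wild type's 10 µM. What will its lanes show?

Let's follow Tim23 from the tube to the gel. With 10 µM Tim50 and 5 µM Tim23, we calculate about 2.2 µM complex for wild type and 0.1 µM for the mutant, a roughly twentyfold gap.

Next we add crosslinker. Could an hour of irreversible trapping let the mutant catch up? Complexes do re-form, but catching up needs very efficient capture at only 2% occupancy. Meanwhile, the esters hydrolyse, cap lysines or form internal links, and even bound pairs often stay unlinked. Trapping may narrow the gap, but is unlikely to erase it.

Could something else land at 50 kDa? Tim50 dimers run near 80 kDa and Tim23 dimers near 22 kDa. We would need four or five linked Tim23 molecules, which is improbable at 5 µM. Internally linked Tim50 stays near 40 kDa, and the lane without Tim23 reveals any smearing. Unlinked complexes fall apart in SDS.

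So we expect the mutant plus Tim23 to show a much fainter 50 kDa band than wild type, perhaps undetectable by Coomassie, with strong Tim50 at 40 kDa and free Tim23 near the front. Without Tim23, that band should be absent. We can read this as weaker binding, though the intensity ratio won't give us the ratio of dissociation constants.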